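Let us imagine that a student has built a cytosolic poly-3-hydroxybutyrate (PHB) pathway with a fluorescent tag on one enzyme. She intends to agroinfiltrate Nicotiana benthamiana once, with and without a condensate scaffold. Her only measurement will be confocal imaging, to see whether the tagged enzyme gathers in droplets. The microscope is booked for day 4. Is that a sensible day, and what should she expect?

These images arise because Agrobacterium delivers DNA into leaf cells, the cells make the tagged protein, and the tag shows where that protein sits. After a single infiltration, reporter expression peaks around days 3–5.

Now, you may remember that this window can mislead people working on PHB. When they extract the leaf and measure polymer, a working cytosolic pathway can give nothing detectable that early. They re-infiltrate on day 5 and harvest on day 13 to get a quantifiable amount, although we don't know which of those two changes does the work.

But look at what our student is recording. She wants the location of a fluorescent protein, and that protein can be seen whether or not any polymer has formed. Eight more days would only take her past the usual imaging window.

If recruitment works, she should expect bright spots with the scaffold and more diffuse cytosolic fluorescence without it. She should draw conclusions about location alone, since her pictures do not measure PHB. So she infiltrates once and keeps her day-4 booking.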